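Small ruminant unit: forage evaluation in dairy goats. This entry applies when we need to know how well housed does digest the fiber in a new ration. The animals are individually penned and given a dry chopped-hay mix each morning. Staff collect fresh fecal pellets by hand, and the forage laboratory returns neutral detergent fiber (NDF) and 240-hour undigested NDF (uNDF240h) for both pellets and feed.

1. Log every collection as hours since feeding. In dairy cows fed a dry mix each morning, fecal uNDF240h and calculated fiber digestibility tend to be lowest at 0–4 hours and near their highest at 12. One convenient hour can therefore bias every animal's result.

2. Measure the goats' own curve first, sampling several does every 3 hours around the clock for three days. Evidence is sparse even in cows, and the pattern may not transfer.

3. Calculate each time point using dry matter concentrations: digestibility (%) = 100 × [1 − (feed uNDF240h / fecal uNDF240h) × (fecal NDF / feed NDF)]. This shows where the highs and lows fall.

4. Pool equal dry weights from all times for each doe. This composite is the full-day reference.

5. Test the cow shortcuts against it: one sample at 8 hours, or the average of 12 and 24 hours. In cows, the first lies near the daily mean and the second balances peak against trough.

6. Choose another time if within-doe differences consistently share one sign, because more sampling days will not remove that error.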